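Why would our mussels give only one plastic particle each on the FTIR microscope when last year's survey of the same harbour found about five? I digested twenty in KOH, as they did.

My best bet is that the two surveys counted different things, especially at the small end. Counts climb steeply as the size limit falls, so a coarser filter, a larger FTIR aperture or picking particles by eye could explain a fivefold gap. Check also whether their five were all confirmed as plastic, because visual counts often include cotton and other cellulose fibres. Ask for their particle list and blanks, then compare both datasets using the same size limit, match threshold and blank correction. Contamination could have raised their figure.

If the gap survives, look for particles missed on your filters. KOH can leave fatty residue that hides plastic and spoils spectra. Inspect the rejected spectra and remeasure twenty or so unidentified particles, using ATR for larger ones. If the filters look coated, rinse future digests with warm filtered water and then ethanol, and spread them over more filters.

Losses during preparation come next. Spike three mussels with about 30 recognisable particles each, including small fragments and fibres, and run the whole procedure. Around 80% recovery is reassuring. If the spikes never reach the filter, rinse the vessels and funnel more thoroughly, whereas visible but unidentified spikes point back to the FTIR step. Use 10% KOH at 40 °C for about 48 hours, since hotter digestion can damage PET.

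The difference could also be real. Mussels clear much of what they ingest within days, so season, recent rain and position in the harbour all matter. Compare shell lengths and particles per gram of wet tissue, and freeze the next batch straight after collection, because holding them in clean water lets them empty their guts. Twenty animals should be enough to show a gap this large unless a few outliers drove last year's mean.

The best fallback is to run some of their archived filters on your instrument. If those counts agree and your recovery is good, report your lower figure with confidence.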